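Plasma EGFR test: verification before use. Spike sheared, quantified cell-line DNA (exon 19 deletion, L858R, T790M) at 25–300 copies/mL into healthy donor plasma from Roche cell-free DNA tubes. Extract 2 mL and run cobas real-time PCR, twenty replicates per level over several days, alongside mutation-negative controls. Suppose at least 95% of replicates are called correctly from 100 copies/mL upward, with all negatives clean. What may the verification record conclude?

The main thing to weigh is how well your spiked material stands in for patient DNA. Shearing gives a broader spread of sizes than native tumour DNA, which is mostly around 145–165 base pairs and bound to nucleosomes. However, protease and chaotropic lysis strip those proteins, so both reach the extraction column as naked DNA, and you spike before extraction, so recovery losses are included. Fragment length affects how many copies span the target, but the amplicons are short. As a rough illustration, a 100-base target survives in about half of randomly cut 200-base fragments and 40% of 165-base fragments. Provided you sheared to about that size, this is a modest shift near the detection limit. It would take a severalfold difference to make the verification misleading, and the manufacturer's analytical sensitivity was also established with sheared cell-line DNA, so that comparison is like for like.

The background also differs, since patients can have more wild-type DNA than healthy donors. At 100 copies/mL, though, 2 mL supplies 200 mutant copies, leaving roughly a few dozen per reaction after recovery and splitting. That is comfortably clear of sampling dropout, and allele-specific PCR is designed to work against a large wild-type excess. Your donor plasma also comes from Roche tubes, so their preservative has been tested as part of the procedure.

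The record can conclude that, in your laboratory, the assay detected the tested exon 19 deletion, L858R and T790M in at least 95% of replicates at 100 copies/mL and above, using 2 mL of plasma from Roche cell-free DNA tubes, with no false positives among the negatives tested. That verifies an analytical detection limit of 100 copies/mL or better and supports putting the test into use. State that the material was spiked, sheared cell-line DNA, and keep the usual report comment that a negative plasma result does not exclude a mutation in the tumour.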